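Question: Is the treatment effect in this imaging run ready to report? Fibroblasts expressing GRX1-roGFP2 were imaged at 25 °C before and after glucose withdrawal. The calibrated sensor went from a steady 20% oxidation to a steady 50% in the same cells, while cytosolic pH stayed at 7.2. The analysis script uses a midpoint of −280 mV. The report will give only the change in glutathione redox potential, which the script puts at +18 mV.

The result can stand as calculated. A midpoint deserves scrutiny when you quote an absolute potential or compare values between constructs or publications. In those cases, an N-terminal glutaredoxin fusion needs its own value, because attaching the domain can lower the sensor's midpoint. Borrowing the free sensor's −280 mV for GRX1-roGFP2 may make absolute potentials about 10 mV too oxidizing.

This report contains only a difference measured with one construct. The same midpoint enters both readings and drops out on subtraction, and the pH term also drops out because pH was constant. What remains is ΔE = 12.85 × [ln(0.50/0.50) − ln(0.20/0.80)], or about +18 mV. You would get exactly the same change with −290 mV in the script.

Both readings also lie within the dependable range of roughly 10–90% oxidation, so a second sensor is unnecessary. Report that glucose withdrawal made the cytosolic glutathione potential about 18 mV more oxidizing. No new titration or correction is required.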